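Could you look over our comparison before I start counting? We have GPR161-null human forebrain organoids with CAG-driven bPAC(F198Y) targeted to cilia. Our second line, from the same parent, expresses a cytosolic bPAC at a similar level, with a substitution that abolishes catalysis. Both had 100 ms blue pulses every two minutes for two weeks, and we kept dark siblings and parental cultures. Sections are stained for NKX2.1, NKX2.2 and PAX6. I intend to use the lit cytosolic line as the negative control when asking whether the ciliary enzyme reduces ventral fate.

A hasty review would label your cytosolic line a dorsalising treatment and cost you a sound control. That concern applies when a working cyclase is strongly expressed and lit for a long time, because sustained cAMP can suppress ventral fate in this mutant even from outside the cilium. Your cytosolic protein cannot catalyse the reaction, so illuminating it supplies no cAMP. Expect those organoids to stay about as ventral as the parent, and go ahead as planned.

Count the NKX2.1-positive and NKX2.2-positive fractions in each organoid, blind to group, and score PAX6 separately. For each line, subtract the lit ventral fraction from the dark one. Then estimate how much larger that drop is in the ciliary line, with a confidence interval and with batch accounted for. Your negative control covers the effects of blue light and of expressing a foreign protein.

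If the ciliary line shows the larger drop, report that activating the ciliary cyclase is sufficient to reduce ventral fate. Whether it has to be in the cilium is a separate question.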